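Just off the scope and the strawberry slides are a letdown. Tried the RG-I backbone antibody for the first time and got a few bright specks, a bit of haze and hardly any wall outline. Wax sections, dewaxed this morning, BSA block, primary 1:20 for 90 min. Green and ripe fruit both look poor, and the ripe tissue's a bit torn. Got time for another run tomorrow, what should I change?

My first change would be to unmask the sections, since homogalacturonan and acetyl groups can restrict access to the RG-I backbone. Poor labeling in green fruit too makes ripening losses a less likely explanation.

- After dewaxing, give sections 0.1 M sodium carbonate for 30 to 60 minutes and rinse. Follow on some with pectate lyase at 10 µg/mL for an hour in 50 mM CAPS with 2 mM calcium, pH 10. Keep carbonate-only and untreated slides, because digestion can also remove RG-I.
- Try the primary at 1:5 for two to three hours, or overnight at 4°C if you can start tonight.
- Check the secondary. INRA-RU1 and RU2 are mouse antibodies, so the anti-rat used for LM antibodies is unsuitable.
- Spin both antibodies for ten minutes at full speed to remove aggregates, and use fresh xylene and longer washes for the haze.
- Use adhesive slides and gentle rinses, especially for ripe tissue.

Work out the conditions on green fruit, alongside a slide without primary and one with a trusted antibody such as LM19. If that fails too, suspect processing or detection. If only RG-I fails, dot some RG-I on nitrocellulose to test the antibody. A Calcofluor counterstain will show whether the walls survived, and if ripe tissue keeps tearing, move to LR White.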